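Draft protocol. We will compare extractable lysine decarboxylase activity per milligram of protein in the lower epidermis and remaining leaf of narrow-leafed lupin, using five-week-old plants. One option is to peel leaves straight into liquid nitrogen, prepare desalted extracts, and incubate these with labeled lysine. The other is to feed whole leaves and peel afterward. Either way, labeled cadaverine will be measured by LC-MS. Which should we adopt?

Comments. The small mass of the peels will not skew the comparison, because activity is expressed per unit of protein.

Separating before labeling can be risky, since living tissue may change while kept apart from its neighbors. Lupin peels left in medium lose nearly all their alkaloids within hours, by an unknown route, and can seem unproductive. That problem requires a period of tissue incubation, however, and these peels are frozen as they come off. Only extracts meet the label. Whole-leaf feeding would mix enzyme activity with uptake and onward conversion, so adopt the first option.

1. Peel and freeze both fractions.
2. Extract cold, desalt and measure protein.
3. Add equal concentrations of labeled lysine, with pyridoxal phosphate and a copper amine oxidase inhibitor checked to preserve cadaverine without slowing the decarboxylase, and include boiled-extract blanks.
4. Compare initial rates of cadaverine formation per milligram of protein.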